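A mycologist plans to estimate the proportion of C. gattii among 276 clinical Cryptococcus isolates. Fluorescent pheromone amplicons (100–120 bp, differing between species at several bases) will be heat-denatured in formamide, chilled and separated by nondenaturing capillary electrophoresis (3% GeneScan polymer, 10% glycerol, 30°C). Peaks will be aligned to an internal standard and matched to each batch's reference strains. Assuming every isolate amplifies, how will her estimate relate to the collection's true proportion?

This is single-strand conformation polymorphism analysis. After denaturation and chilling, each strand folds according to its sequence, and the different folds migrate at different rates through a nondenaturing polymer. Fragments of the same length can therefore be distinguished. At 100–120 bp, even one substitution is often detectable, so differences at several bases should separate C. gattii clearly from C. neoformans.

Mobility is sensitive to temperature and polymer conditions, and drift could bias the count if it moved one species' peaks into the other's position. Here the temperature is fixed, the internal standard corrects variation between injections, and the reference strains experience the same conditions as each batch. A sequence variant within a species would be more likely to give a recognisably unfamiliar pattern than to mimic the other species. Since every isolate amplifies, neither species is selectively dropped from the count.

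Her estimate should closely match the true proportion of C. gattii among the 276 isolates, with no expected bias in either direction.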